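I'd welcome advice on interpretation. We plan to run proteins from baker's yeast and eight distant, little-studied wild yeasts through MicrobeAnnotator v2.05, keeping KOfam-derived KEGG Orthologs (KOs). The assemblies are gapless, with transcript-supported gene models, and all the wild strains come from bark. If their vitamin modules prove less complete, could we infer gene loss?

Most reviewers would suspect assembly gaps, but you have none. My concern is that absence means failing a preset test, and tests suited to standard specimens miss real but unusual ones. Tiny tumour immune cells, for example, carry genuine proton currents so faint that normal recording criteria would probably exclude many.

Divergent enzymes could similarly miss their score thresholds and mimic gene loss. That happens in bacteria, though for yeasts I can only suspect it. Your program can also hide real losses, because it accepts any hit to a profile without a threshold.

Remove or rescore those KOs first. Then search the unfiltered results for unannotated proteins whose hits, at e-values of 1e-5 or better and at least half the threshold, all name one KO. Verify these candidates by alignment and conserved domains, and recalculate the modules before proposing any loss.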